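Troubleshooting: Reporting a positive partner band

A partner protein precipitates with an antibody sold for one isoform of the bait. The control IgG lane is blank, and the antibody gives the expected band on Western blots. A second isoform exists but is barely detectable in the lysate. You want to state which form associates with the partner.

Repeat the pulldown in bait-knockout lysate alongside wild type, probing input, IgG and IP lanes for the partner and both isoforms. An antibody that is selective on denatured protein can still capture the native sister isoform, concentrating even a scarce one with its partners while IgG stays blank.

Loss of both sister isoform and partner from the knockout precipitate, with both still in the input, shows that recovery requires the bait. Persistence of both above IgG indicates cross-reaction. In that case, report the isoform as unresolved and change to an antibody validated by knockout IP.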